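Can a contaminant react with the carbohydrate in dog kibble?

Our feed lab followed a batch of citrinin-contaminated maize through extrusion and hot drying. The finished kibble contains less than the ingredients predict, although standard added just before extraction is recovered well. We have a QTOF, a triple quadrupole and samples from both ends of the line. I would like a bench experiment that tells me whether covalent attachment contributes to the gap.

Two choices matter most. First, heat citrinin with actual starch and cut the polymer up afterward. Methyl α-D-glucopyranoside saves the digestion and has served for other mycotoxins, but with citrinin it can cause heavy loss and leave only traces of recognizable conjugates. Neither that loss nor the empty chromatogram tells you whether starch binds it. Second, subtract CO₂ as well as water when calculating product masses, since the simple ester gives hardly any signal.

1. In triplicate, combine 100 mg soluble starch with 100 µL water and 200 µL of 1 mg/mL citrinin in acetonitrile. Include each reactant alone.
2. Let the vials evaporate overnight, then give them 60 minutes, open, at 140 °C.
3. Add 2 mL water and 100 µL thermostable α-amylase. Incubate for 30 minutes at 95 °C with occasional shaking.
4. Cool, mix 200 µL supernatant with 800 µL acetonitrile, and spin for 10 minutes at 15,000 g.
5. Bring to 40% acetonitrile with water and run reversed-phase LC on the QTOF with positive electrospray.
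6. Extract m/z 369.1544 for one attached glucose, 531.2072 for two, and the less certain 693.2600 for three. Expect several isomers.
7. Keep peaks within 5 ppm that precede citrinin, exceed twice the starch blank and are missing from the citrinin control. Check for a fragment at 207.102.
8. Use this digest to develop triple-quadrupole transitions for 369.
9. Digest 1 g ground kibble in 4 mL of 50 mM acetate, pH 4.9, with 200 µL amylase as before, then with 1 mg amyloglucosidase overnight at 55 °C. Clean up and analyze it alongside the unprocessed mix, measuring free citrinin and decarboxycitrinin too.

The evidence is thin and the structures lack NMR confirmation. Extrusion is also wetter than this model, so only your kibble digests can show whether the chemistry carries over. Amounts calibrated against citrinin will probably be underestimates.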